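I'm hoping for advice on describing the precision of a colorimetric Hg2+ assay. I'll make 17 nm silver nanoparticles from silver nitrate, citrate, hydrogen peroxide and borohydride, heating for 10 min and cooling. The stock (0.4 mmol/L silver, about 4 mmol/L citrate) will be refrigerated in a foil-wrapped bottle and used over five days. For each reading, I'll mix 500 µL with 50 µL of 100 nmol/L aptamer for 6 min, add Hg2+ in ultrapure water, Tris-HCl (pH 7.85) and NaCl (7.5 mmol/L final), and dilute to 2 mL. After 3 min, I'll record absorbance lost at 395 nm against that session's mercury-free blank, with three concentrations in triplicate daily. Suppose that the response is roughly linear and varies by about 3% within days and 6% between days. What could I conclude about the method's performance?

I'll follow the silver first. It is reduced to particles, heated, which helps remove leftover peroxide and borohydride, and then stored. In the bottle it could aggregate, stick to the wall or oxidise back to ions. However, with a tenfold excess of citrate, cold and darkness, particles of this size normally keep for well over five days. The aptamer is added fresh for each reading, so coated particles are never stored. Each session's blank removes any baseline shift, and although it can't correct a change in sensitivity, that change would already be included in your 6%. Ageing would matter if the blank or slope moved steadily in one direction, which your existing readings will show, but I expect little of it.

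Next I follow the mercury. Dilute Hg2+ can be lost to container walls, and in the mixture it can associate with chloride and Tris, bind the aptamer, or be reduced onto the silver. The absorbance loss may therefore combine aggregation with direct reaction at the particle surface. With fixed reagents and timing, that division should be similar for every standard, so it affects the mechanism you can claim without undermining precision. Wall losses should be small with freshly diluted standards, and large erratic losses would be hard to reconcile with such close agreement.

I would conclude that the assay has good short-term precision for Hg2+ standards in ultrapure water, with repeatability of about 3% and between-day precision of about 6% over five days using one refrigerated batch. Give these as relative standard deviations of the blank-corrected response at each concentration, and say whether the 6% comes from daily means or includes within-day scatter. You can describe the response as approximately linear across the three levels tested. Batch-to-batch reproducibility, detection limit, selectivity and accuracy in real samples would each need separate measurements.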